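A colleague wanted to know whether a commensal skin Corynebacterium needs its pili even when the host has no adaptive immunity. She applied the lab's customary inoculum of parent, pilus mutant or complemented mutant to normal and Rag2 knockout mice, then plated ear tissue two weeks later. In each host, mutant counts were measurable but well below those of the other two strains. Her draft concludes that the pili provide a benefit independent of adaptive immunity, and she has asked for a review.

Look first at whether the strains separate in the Rag2 knockouts. They do, and that supports her conclusion, since mature B and T cells cannot explain a deficit in animals that lack them. Restoration by complementation links the deficit to the pilus gene.

Had the knockouts carried equal numbers of parent and mutant, I would have requested at least one tenfold lower inoculum. A permissive host given plenty of bacteria can allow a poor colonizer to draw level, which is easily mistaken for immune evasion. Her customary inoculum already reveals the defect, so titration would spend animals without changing this claim.

She should proceed with the ordinary analysis, plotting individual counts with the detection limit and reporting the difference in mean log10 burden, with its confidence interval, for each host. Because both hosts received the same inoculum, she can also test the strain-by-host interaction to ask whether adaptive immunity enlarges the difference.

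I recommend keeping the conclusion as written. It properly leaves open an additional role against adaptive responses.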